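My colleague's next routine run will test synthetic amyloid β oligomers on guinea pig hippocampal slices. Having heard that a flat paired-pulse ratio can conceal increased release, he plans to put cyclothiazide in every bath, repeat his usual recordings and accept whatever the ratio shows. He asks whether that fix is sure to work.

No. At mouse CA3-CA1 synapses, low oligomer doses can raise release while the ratio falls only in cyclothiazide, but he should not assume that guinea pigs match. The drug could itself alter release, and its effect on control ratios differs between labs. He should check that effect before and 10 minutes after adding 100 µM, alongside time-matched solvent slices, and treat these recordings as support. I recommend that he load terminals with FM1-43, unload at 10 Hz without cyclothiazide, and decide from the oligomer and vehicle half-lives.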